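A chemist heating a compound with thiolate to strip the methyl groups from two sulfurs naturally assumes that both sulfurs will stay. Yet on suitably linked rings, one can leave while the other closes a new ring, giving a deceptively similar NMR pattern.

A biochemist likewise trusts a bulky cysteine label merely to tag a protein. But subunits paired by polysulfide treatment can emerge as labelled singles, probably because labelling breaks their fragile bridge. In both cases, a step trusted with one job does a second.

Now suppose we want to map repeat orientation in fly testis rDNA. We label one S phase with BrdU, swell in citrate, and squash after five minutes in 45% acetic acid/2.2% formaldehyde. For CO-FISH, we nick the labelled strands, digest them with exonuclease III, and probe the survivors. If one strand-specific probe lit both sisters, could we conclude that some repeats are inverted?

We too are trusting a harsh treatment to do only one thing, and such treatments can make the very form we then discover. Our hot thiolate is the acid, and our misleading product is single-stranded DNA. Acid probably breaks both strands, letting the enzyme remove either, so uniformly oriented repeats could look inverted.

So we couldn't conclude that. Even five minutes in 45% acid can give signal without any BrdU. Fix for four to five minutes in 13% acetic acid/4% formaldehyde, and take unlabelled testes through every step. They should be essentially blank before you interpret a doubled signal.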